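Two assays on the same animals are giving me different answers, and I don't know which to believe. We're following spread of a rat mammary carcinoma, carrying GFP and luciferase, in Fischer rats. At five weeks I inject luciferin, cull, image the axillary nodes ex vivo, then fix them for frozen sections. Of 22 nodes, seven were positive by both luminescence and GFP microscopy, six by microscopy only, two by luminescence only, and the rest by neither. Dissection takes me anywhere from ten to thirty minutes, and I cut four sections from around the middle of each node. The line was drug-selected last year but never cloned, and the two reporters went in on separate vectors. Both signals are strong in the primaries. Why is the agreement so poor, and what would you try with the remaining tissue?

Most likely, the assays miss different things. Luminescence loses small deposits as luciferin clears and excised tissue runs short of oxygen and ATP, so your variable dissection time could explain the six microscopy-only nodes. Four central sections can easily miss the peripheral, subcapsular deposits that could explain the other two.

Reporter loss comes next. An uncloned line with separate vectors can contain cells expressing only one, and these can seed a node even when the primary is bright for both. Also exclude autofluorescent macrophages, which usually glow in the red channel too.

First, check whether the microscopy-only nodes had longer dissections or smaller deposits. Then section all remaining tissue at 100 to 200 µm intervals, starting with the eight discordant nodes. Stain adjacent sections for pan-cytokeratin, GFP and luciferase, with primary tumour and tumour-free node as controls. Use cytokeratin plus morphology as your reference, provided the primary stains well.

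Deposits containing both reporters point to timing or sensitivity in a dark node, or to sampling if newly found. Tumour lacking one indicates reporter loss. Don't count lacy, cytokeratin-negative GFP confined to B-cell follicles, which may be tumour-derived protein held on follicular dendritic cells. That happens with tdTomato in mice but is uncertain for GFP in rats, so check any such pattern with a marker for those cells. If staining is ambiguous, try qPCR for both transgenes on spare sections.

Next time, image each node at a fixed interval after a few minutes in 150 to 300 µg/ml luciferin, and check the line by flow, recloning if it is mixed.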